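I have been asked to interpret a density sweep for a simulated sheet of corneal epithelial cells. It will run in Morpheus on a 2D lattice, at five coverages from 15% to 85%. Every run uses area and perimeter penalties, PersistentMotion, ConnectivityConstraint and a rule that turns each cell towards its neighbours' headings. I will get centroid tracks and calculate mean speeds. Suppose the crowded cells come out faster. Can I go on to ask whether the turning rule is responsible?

A speed-up would call for a second series if it came from 2D PersistentMotion with nothing requiring cells to stay connected, because adding that requirement reverses the basic model's density trend. But ConnectivityConstraint is already in every one of my runs. Any rise will have been obtained with connectivity enforced, so there is nothing to rerun.

I will accept the rise as this model's behaviour and look for its explanation. Neighbour alignment is the natural candidate, so my next step is to measure how closely adjacent cells' headings agree at each coverage.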